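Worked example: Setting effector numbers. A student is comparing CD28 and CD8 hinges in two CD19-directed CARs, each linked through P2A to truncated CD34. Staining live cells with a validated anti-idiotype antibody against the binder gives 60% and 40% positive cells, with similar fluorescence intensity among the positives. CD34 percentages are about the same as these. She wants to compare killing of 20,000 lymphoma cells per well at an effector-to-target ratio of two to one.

Matching cultures can mislead when a linked marker is the only evidence of expression, because marker can accumulate without receptor. Here, the anti-idiotype antibody detects the CAR itself and shows comparable surface levels. A CD3ζ blot is unnecessary, and ordinary normalization applies.

The student mixes two parts of the 60% culture with one part donor-matched untransduced cells, bringing it to 40%. Each well then receives 100,000 T cells from the appropriate culture, supplying 40,000 CAR-positive effectors. She includes an untransduced control and compares killing as planned.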